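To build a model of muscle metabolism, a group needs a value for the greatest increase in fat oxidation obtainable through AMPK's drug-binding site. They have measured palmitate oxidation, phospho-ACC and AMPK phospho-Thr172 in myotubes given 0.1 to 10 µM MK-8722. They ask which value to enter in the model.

Entering the 10 µM value could build mitochondrial impairment into the model. Drug binding activates AMPK, so ACC phosphorylation rises even with Thr172 unchanged. Higher doses can also hinder respiration, raising AMP and therefore phospho-Thr172. Schematically, it follows that:

observed change = allosteric effect + stress effect.

The observation represents binding alone only where the last term is negligible. Therefore, find the lowest dose with strong phospho-ACC and near-baseline Thr172, probably 1 µM or less. Enter its oxidation rate minus the vehicle rate as the increase you can attribute to that site.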